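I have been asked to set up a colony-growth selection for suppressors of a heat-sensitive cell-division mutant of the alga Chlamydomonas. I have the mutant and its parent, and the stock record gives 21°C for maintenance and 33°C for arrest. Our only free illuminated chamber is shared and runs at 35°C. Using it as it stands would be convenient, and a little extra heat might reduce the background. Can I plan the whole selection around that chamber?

My selection depends on unsuppressed cells failing to form colonies, and a record of failure at 33°C does not prove failure at 35°C. Budding yeast shows how that inference can break. With BOI1 and BOI2 deleted, some plasmid-borne mutants of full-length BOI1 grow at 26°C and fail at 35°C, yet grow quite well at 37°C. Those have to be selected at 35°C, because turning up the heat lets the unsuppressed mutant grow.

That result does not establish any such reversal in an alga, so I will simply look before committing the selection. I will spot identical serial dilutions of mutant and parent on matched plates, borrow a little space at 33°C, and compare that plate with one in the shared chamber. I will measure both temperatures, match the lighting, and wait until the parent has formed clear colonies.

If the mutant fails at 35°C and the parent grows well, I will use the shared chamber, with unsuppressed mutant beside the selection plates. Otherwise I will confirm the arrest at 33°C and book a chamber at that temperature.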